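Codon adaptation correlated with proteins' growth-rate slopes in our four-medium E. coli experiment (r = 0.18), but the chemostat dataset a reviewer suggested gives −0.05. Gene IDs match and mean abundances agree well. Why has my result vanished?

My best bet is that neither set of slopes is dependable alone. Each reflects its own noise and growth conditions, which can flip signs and hide or reverse a weak trend. Changing medium alters biosynthetic demand as well as growth rate, whereas a chemostat varies one limitation, usually at slower growth. Your correlation may come largely from ribosomal and other translation proteins, which have high codon adaptation and rise in rich media. Agreement in mean abundance says little about agreement in slopes.

Plot one set of slopes against the other for shared proteins, highlighting the ribosomal ones, and consider three explanations.

1. If ribosomal proteins rise in both but metabolic enzymes disagree, the conditions are probably responsible. Refit over overlapping growth rates, drop your richest medium, and repeat without translation proteins.
2. If the plot is shapeless, the slopes may be noisy. Check whether independent replicates reproduce them within each dataset. Noise pulls correlations toward zero, and four media let one condition dominate.
3. If disagreement tracks abundance, suspect processing, since codon adaptation tracks abundance too. Recompute both as log2 proteome fraction against growth rate, without imputation, and include mean abundance as a covariate.

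For a general claim, fit slopes separately in every wild-type, steady-state E. coli dataset spanning at least twofold in growth rate. Average each protein's slopes, weighted by 1/SE², and retest. Repeat on random subsets of conditions: if the correlation is still strengthening at full size, you are probably underestimating it.

Also bootstrap the difference between your two correlations, resampling operons. If it persists and the combined slopes show no trend, report all three and restrict your claim to your batch conditions. At r = 0.18, the association explained only about 3% of the variance, so one functional group could account for it.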